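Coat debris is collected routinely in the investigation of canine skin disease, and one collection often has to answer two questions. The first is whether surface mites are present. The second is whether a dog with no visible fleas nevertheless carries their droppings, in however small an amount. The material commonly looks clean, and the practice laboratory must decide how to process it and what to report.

Putting everything in oil for the mite search sacrifices the more productive test for scanty flea dirt, which needs water and paper. Blood dissolving from a tiny fragment makes a broad mark, and this probably explains why paper reveals traces that a microscopist overlooks. Division must therefore come before any liquid.

1. Discard hair and bloody crusts, then make two equal portions, even if the material looks clean.
2. Sprinkle the first over white blotting paper and apply three drops of water.
3. Search the second in liquid paraffin, row by row at ×40 total magnification, for mites, eggs and dark red commas or rounded grains.
4. After the paper has dried for ten minutes, tap it from behind and inspect it for reddish rings.
5. Accept any ring or typical grain as flea dirt, checking for bleeding skin if a ring is the only evidence.

Each test catches some cases that the other misses, but paper is the better choice for dogs if only one is possible. True sensitivities are unknown. Dividing also leaves less material for mites, so resample if suspicion outlasts a negative slide.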